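To estimate how many ocean microbes carry a pathway, ecologists count short DNA reads matching one signature gene, such as phnJ. That count can far exceed the count for an indispensable partner gene, probably because fragments of other genes match too. Any signature can collect strangers when it meets a mixture it was never tested against.

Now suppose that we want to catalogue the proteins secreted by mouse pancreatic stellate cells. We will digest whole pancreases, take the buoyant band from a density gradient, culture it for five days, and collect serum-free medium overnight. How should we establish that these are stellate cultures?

You might reach for their signature, stored retinoid. But then one trait decides identity, and whatever shares it gets counted. Retinoid is our phnJ, and the stray matches come from mesothelium, the sheet covering the pancreas. We would overestimate purity and list mesothelial secretions as stellate products.

No analogy gives you the size of this error. On limited evidence, a preparation can be about one-third mesothelial while passing retinoid, lipid-droplet, FABP4, EPCAM and CD45 checks. So on collection day, stain a sister well for GPM6A, marking mesothelium, and SCA1, marking stellate-type fibroblasts. Run qPCR for mesothelial Msln and Upk1b against fibroblast Dpt. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells, and repeat both tests before collecting medium for the catalogue.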